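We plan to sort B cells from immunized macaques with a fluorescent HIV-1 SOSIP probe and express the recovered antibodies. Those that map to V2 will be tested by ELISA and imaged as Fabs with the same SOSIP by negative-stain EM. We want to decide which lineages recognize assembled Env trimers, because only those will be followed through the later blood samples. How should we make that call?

The usual approach treats the sorting probe as the definitive test antigen, and it can discard lineages that do bind trimers. A better test follows from how each signal arises.

1. A SOSIP preparation can contain both trimers and free protomers. Its binding signal is the sum of binding to each, so neither sorting nor ELISA establishes trimer recognition. Even the bait that recovered an antibody can give nothing but protomer complexes.

2. EM separates these species, but protomers may be present initially, appear during incubation or be released by Fab. To isolate the last contribution, subtract the protomer fraction without Fab from that with Fab after equal incubation.

3. That difference applies only to the Env tested. Some V2 Fabs confined to protomers of one Env bind intact CH505.N156Q SOSIP carrying a chimeric gp41, E64K and A316W. A negative call therefore needs this second trimer, particularly when removing the N156 glycan improves neutralization. The argument should not be extended to canonical apex broadly neutralizing antibodies, which mostly require that glycan.

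4. The second test is informative only if it starts with good trimers. The CH505 construct can be purified by PGT145 affinity and size exclusion, whereas BG505 N156D scarcely binds PGT145 and forms more non-native particles. So check binding first, consider 2G12 affinity and size exclusion for a poor binder that retains 2G12 binding, and verify trimers by EM before Fab goes in.

5. The deciding observation must be Fab on a whole trimer. Incubate 36 µg of Fab with 10 µg of trimer in 100 µL at 22°C overnight. Dilute, fix with 0.08% glutaraldehyde for 5 minutes, quench with Tris, concentrate, stain and calculate class averages.

Retest your protomer-only V2 lineages this way, and follow every lineage that decorates intact trimers of either Env.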